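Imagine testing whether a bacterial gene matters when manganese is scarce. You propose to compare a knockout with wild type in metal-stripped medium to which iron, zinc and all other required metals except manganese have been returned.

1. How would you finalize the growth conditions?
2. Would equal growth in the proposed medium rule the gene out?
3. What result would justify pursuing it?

1. Withhold iron and zinc as well as manganese, then compare the strains in that base, with each metal supplied alone at 1 µM, and in the proposed medium.

2. No. A mere 1 µM iron makes manganese-sensitive Staphylococcus aureus ΔrsaC grow like wild type. Your knockout may or may not share that response, so you need growth data with and without iron.

3. Look for a defect in the base that manganese reverses. Keep the gene even if iron also reverses it, and take it forward to independent tests of manganese specificity.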